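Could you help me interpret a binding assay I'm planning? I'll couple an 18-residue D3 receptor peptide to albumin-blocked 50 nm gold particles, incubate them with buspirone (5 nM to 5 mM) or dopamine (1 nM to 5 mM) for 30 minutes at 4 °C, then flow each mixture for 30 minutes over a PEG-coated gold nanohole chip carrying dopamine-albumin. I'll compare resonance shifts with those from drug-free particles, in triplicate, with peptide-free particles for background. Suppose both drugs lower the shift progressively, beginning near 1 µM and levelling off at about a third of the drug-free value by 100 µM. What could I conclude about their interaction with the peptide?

Your drug-containing mixtures differ from the reference in dissolved drug as well as peptide occupancy, so refractive index will not cancel exactly. However, 100 µM buspirone is only about 0.04 mg/mL, adding roughly 0.00001 index units, or a few thousandths of a nanometre at typical sensitivities. Dopamine adds less. That should be negligible beside particle capture, and it would raise the shift. It is fifty times larger at 5 mM, but your effect is complete well before then.

Nonspecific sticking could also reduce capture, and drug-free background particles would not correct for it. It would need to remove two thirds of the signal at micromolar concentrations, on PEG and albumin-blocked surfaces, and then stop increasing over a further fiftyfold range. That is less likely than saturable competition, although peptide-free particles with drug and an unrelated amine would check it.

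You could reasonably conclude that both drugs bind the peptide and compete with immobilized dopamine, with half-maximal effects of roughly 10 µM. These are apparent potencies, since multivalent particle binding and peptide concentration affect the midpoint, and they do not give affinities for intact D3. The remaining third is probably background or attachment that resists competition, which your peptide-free particles will help distinguish. A scrambled peptide would establish sequence specificity.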